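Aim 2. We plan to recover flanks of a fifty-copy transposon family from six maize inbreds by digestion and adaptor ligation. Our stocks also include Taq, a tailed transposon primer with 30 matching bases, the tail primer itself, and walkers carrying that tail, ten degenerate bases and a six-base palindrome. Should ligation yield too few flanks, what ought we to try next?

Reviewer's comment. Your stocks allow a reaction in which the target needs one improbable event and its competitor needs two. In such a contest, making the event ten times rarer costs the target tenfold but the competitor a hundredfold.

The event here is walker priming, probably inefficient because the pool is divided among about a million sequences. The transposon primer supplies one end of each junction, while background relies on walkers for both. A count of maize binding sites misses this, and would lead you to reject a workable fallback or burden it with nested rounds.

Try the walkers directly, and expect discrete bands to be junctions so long as permissive cycles are few. Screen at least four separately, each at 0.3–0.5 µM with 0.2 µM transposon primer and 30–40 ng DNA. Run twenty linear cycles at 72°C, then one to three annealing at 55–65°C. Dilute 25-fold and reamplify for about 26 cycles with 0.4 µM tail primer. Single-primer first rounds, reamplified alongside, should give no more than faint smears. If the walker alone produces more than that, cut the permissive cycles before changing anything else.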